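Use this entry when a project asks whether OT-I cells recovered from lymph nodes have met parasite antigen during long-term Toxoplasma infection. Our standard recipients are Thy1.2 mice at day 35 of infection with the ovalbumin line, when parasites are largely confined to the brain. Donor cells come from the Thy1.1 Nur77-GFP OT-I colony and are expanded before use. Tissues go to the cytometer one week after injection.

Base the answer on proliferation relative to parental infection. With this schedule, GFP may be the same with and without ovalbumin even when complete dye dilution differs around fivefold.

1. **Include time-matched mice infected with the parental line.** They reveal division caused by inflammation, which uninfected animals cannot do.
2. **Rest the expanded cells and measure their GFP.** This documents any signal brought in from culture.
3. **Stain with CellTrace Violet just before intravenous injection.** Earlier staining would count divisions in the flask.
4. **Harvest cervical nodes, inguinal nodes and brain separately on day seven.** Each site needs its own comparison.
5. **Select donors by Thy1.1.** A violet gate would discard the most divided cells.
6. **Draw the fully diluted gate on host CD8 cells.** They show the fluorescence of cells without dye.
7. **Calculate F = 100 × fully diluted donors / total donors.** Responders multiply, so do not report this as the percentage of injected cells that responded.
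8. **Subtract mean parental F from mean ovalbumin F for each node type.** This removes background division. Repeat independently, block by experiment, and call stimulation antigen-dependent when the difference is reproducibly positive.
9. **Inspect the brain and the controls.** Donors should build up in the brain, fully diluted, only with ovalbumin. High parental F points to bystander or culture-driven division.
10. **Never use inguinal nodes as the blank.** They can show as much dilution as cervical nodes. Low parasite DNA does not rule out antigen left from acute infection.
11. **Accept GFP only if it distinguishes the two infections.** Its failure is unexplained and known only for expanded cells at this time point in this model. Naive cells or shorter transfers may work, subject to the same check.
12. **Add an earlier harvest, or block egress after homing, if location matters.** Cells found in one node may have divided elsewhere.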